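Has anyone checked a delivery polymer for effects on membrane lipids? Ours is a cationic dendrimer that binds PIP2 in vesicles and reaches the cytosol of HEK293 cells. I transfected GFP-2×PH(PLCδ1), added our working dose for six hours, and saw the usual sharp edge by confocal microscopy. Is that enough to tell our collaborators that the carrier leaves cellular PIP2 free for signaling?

No. The reporter may outcompete your dendrimer while native PIP2 users are still disrupted. Make the lipid scarcer and look again. Express a weak PIP2-consuming enzyme, such as a low-level inducible 5-phosphatase, tuned so that edge labeling falls only partway. Treat these cells and catalytically dead controls with dendrimer or vehicle. A larger treatment-induced loss of labeling with active enzyme points to reduced availability, especially if growth also suffers preferentially without the reporter. The evidence comes from neomycin in yeast, so validate your setup with a known cell-permeant PIP2 binder.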